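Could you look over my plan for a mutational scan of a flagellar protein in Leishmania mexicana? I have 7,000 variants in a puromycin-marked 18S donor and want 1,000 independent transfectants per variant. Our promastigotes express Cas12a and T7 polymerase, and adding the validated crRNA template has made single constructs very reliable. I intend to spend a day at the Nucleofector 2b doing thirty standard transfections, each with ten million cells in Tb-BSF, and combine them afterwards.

Those thirty transfections would give roughly 150,000–200,000 founders, and you need seven million. Cas12a supplies only one of two available gains. The other, about 20-fold, comes from replacing Tb-BSF with the Lonza Basic Parasite Nucleofector kit. Loading ten times as many cells then brings each cuvette to around a million transfectants.

1. Plan on seven cuvettes, from variants × coverage ÷ (cells per cuvette × efficiency), assuming 10⁸ cells and 1%. Order fourteen reactions to allow for a pilot and shortfalls.
2. Make up the DNA for each reaction as 10 µg of linearized library and 10 µg of crRNA template, together in 20 µL of water. Sterilize it by heating.
3. Grow 140 mL of culture to 5×10⁶/mL for the main run. Wash the cells once in Tb-BSF and suspend each 10⁸ in 100 µL of kit reagent. Higher loads have not been shown to improve the per-cell rate.
4. Combine cells and DNA, and deliver a single X-001 pulse to the 120 µL. Use the cuvettes that come with the kit.
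5. Allow 20–50 mL of recovery medium per reaction. Keep selecting for Cas12a, and introduce 40 µg/mL puromycin at six hours.
6. Passage at 10⁷/mL, never carrying fewer viable transfectants than your seven million target.

Because the expected rate has little independent confirmation in Leishmania, take one cuvette through this procedure first. Plate a dilution series under selection before appreciable growth, and calculate efficiency as −ln(fraction of empty wells) ÷ input cells per well. If half the wells seeded with 70 cells stayed empty, for instance, that would mean about 1%. Adjust the cuvette number accordingly, repeat the measurement on the final pool, and check representation by sequencing it against your plasmid stock.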